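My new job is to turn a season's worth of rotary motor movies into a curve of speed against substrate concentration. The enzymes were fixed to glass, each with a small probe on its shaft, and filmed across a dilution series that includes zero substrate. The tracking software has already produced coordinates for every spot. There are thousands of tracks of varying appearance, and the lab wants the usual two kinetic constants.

First I need to decide what counts as a rotor. Demanding a visible circle could cost me most of them and leave a slow subset. I wouldn't see that in the curve, because scaling all speeds down lowers Vmax without disturbing Km or the fit. Nor can I just follow angles for everything, as noisy points cross the center and drop revolutions.

So both the choosing and the timing should come from the two-sided power spectrum of x + iy. Subtracting backward power R from forward power F cancels nonrotational noise on average. After clearing out paired probes and tracking jumps, I'll evaluate sum(F − R)/sum(F + R) from just above the drift to half the frame rate. My provisional bar is 0.15 for the whole track and 0.2 for its longest spinning stretch. A Gaussian fitted to that stretch's F − R must explain at least 80% of the area, and its center is the rate I average.

Before fitting kinetics, I must confirm that zero-substrate scores sit symmetrically around zero and that hardly any qualify.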